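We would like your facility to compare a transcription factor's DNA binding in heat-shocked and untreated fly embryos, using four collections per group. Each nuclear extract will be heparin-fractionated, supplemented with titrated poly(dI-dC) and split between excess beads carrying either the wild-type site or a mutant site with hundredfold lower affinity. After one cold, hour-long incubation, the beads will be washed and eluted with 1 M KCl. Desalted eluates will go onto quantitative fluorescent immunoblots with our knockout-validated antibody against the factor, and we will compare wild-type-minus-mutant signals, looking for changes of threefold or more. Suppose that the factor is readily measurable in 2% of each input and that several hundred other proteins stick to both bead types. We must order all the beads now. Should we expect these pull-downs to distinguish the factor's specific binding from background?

Those several hundred sticky proteins sound alarming, but we are reading one factor with a knockout-validated antibody, so most are invisible to us. Whatever factor sticks to the bead matrix or flanking DNA should appear on both bead types and subtract out. Detection also looks comfortable, since 2% of input is readily measurable, and 1 M KCl should release most DNA-bound factors.

The subtraction does require the mutant beads to capture much less factor, though, and a hundredfold lower affinity doesn't guarantee that. With excess beads, the site concentration could exceed both dissociation constants. Suppose, for illustration, that these are 1 and 100 nM and that we supply 500 nM sites. The bound fractions would be 500/501, nearly 100%, and 500/600, about 83%. We would then subtract away most of the real binding.

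Do the competitor and washes rescue us? They may well. Poly(dI-dC) weakens apparent binding to both sites, and washing preferentially strips the faster-dissociating mutant complex. Since the competitor is titrated, we have good reason to expect a wild-type preference.

But a clean preference could still mislead us about heat shock. If wild-type beads capture nearly all the competent factor, we mostly count active molecules and barely register affinity. In our example, a threefold weakening gives 500/503, still over 99%, while mutant capture falls to 500/800, about 63%. The difference would actually grow. We haven't measured where these extracts sit on that curve, so this is a risk, but we can adjust DNA loading without changing the bead order.

So yes, we should order the beads, and we can be fairly confident of distinguishing specific binding from background, though less sure of detecting an affinity change. Our one precaution is to buy them uncoupled and titrate site loading on a little pooled extract, blotting bound and unbound fractions, then use a loading where wild-type capture is well short of complete and mutant capture is low.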